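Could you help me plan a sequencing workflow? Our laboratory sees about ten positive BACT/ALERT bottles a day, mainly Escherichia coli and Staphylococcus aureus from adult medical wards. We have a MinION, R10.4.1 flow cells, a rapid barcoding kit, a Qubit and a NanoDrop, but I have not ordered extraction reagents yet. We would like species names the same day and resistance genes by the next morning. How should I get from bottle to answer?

Order the QIAamp BiOstic Bacteremia kit and give it untreated broth. It is tempting to remove the patient's cells first, but by the time a bottle flags, only about a third of the sequence is human. For a host fraction h, perfect depletion multiplies microbial yield by 1/(1−h), which is roughly 1.6 here. For that small gain, you risk impure DNA that quickly kills pores and costs you the entire run.

1. Withdraw 1–1.5 mL within about a day of flagging.
2. Follow the standard kit protocol, including its pelleting, bead beating and inhibitor removal. Do not precede it with a differential spin, selective lysis or washes.
3. Quantify on the Qubit and read both NanoDrop ratios. A normal A260/280 alone can hide an unusable extract.
4. If A260/230 is under 2.2 or A260/280 is under 1.8, clean with 1.8× AMPure XP beads and measure again. Exclude anything that remains impure, since every barcode shares the same pores.
5. Use 200 ng per barcode, with about 12 samples per flow cell.
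6. Leave adaptive sampling off, because its early benefit does not last, and remove human reads in software.
7. Look for species calls within about an hour. For resistance genes, continue until the organism's sequenced bases divided by its genome size reach 25. Allow about 7–8 hours for S. aureus and 15–20 for E. coli.

Begin with a few bottles and negative controls, watch pore survival, and check the names against routine culture. Keep doing phenotypic susceptibility tests.

The purity cutoffs are empirical, and it is more certain that depletion is unnecessary than that it is harmful, as some methods may work well. Measure h in your first run. Only if human DNA limits coverage should you try depletion, splitting samples across separate flow cells and comparing microbial bases per hour.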